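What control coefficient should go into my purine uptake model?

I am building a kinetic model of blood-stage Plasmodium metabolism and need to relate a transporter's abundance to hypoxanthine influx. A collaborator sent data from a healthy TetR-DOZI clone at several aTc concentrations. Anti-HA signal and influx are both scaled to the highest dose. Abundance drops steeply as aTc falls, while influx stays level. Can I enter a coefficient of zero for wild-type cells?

Accepted answer: That coefficient is a slope at wild-type abundance, and your curve may never reach that point. The highest aTc dose need not restore full translation, and tagging or selection can reduce transport without slowing growth. Every point could therefore sit on a low plateau that your scaling has relabelled as normal.

Ask for unscaled initial influx per cell, measured alongside the stage-matched, unedited parent with and without aTc. First divide the clone's top-dose influx by the parent's at that dose. If aTc has no effect on the parent, multiply your scaled influx values by this factor to obtain fractions of wild-type influx, carrying the uncertainty through. Anchor the abundance axis using an antibody to the native protein, since the parent has no HA tag.

If top-dose influx and abundance both match the parent, a coefficient near zero is reasonable over the measured range. If influx falls short, leave the wild-type coefficient undetermined and run the model over a range of values. Don't simply fit through the parental point, because the gap might reflect the tag or selection instead of abundance.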